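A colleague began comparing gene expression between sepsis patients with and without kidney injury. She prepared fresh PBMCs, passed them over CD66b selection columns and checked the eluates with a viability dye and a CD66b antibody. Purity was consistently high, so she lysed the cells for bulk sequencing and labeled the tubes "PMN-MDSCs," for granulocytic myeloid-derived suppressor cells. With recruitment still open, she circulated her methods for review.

The label claims more than the stain shows. Columns loaded with septic PBMCs can hold both CD66b-high CD14⁻CD15⁺ granulocytic cells and CD66b-low CD14⁺CD15⁻ monocytic cells, the latter resembling monocytic MDSCs when HLA-DR is low. Her purity gate accepts either, so the most important correction is to add CD14.

For each new patient, she should stain the starting PBMCs and the eluate for CD14, CD66b, CD15, CD11b, CD33, HLA-DR and viability. She should select live singlets without trimming away monocytes on scatter, then view CD66b against CD14. Fluorescence-minus-one controls will locate the positive boundaries, and the observed clusters will locate the low/high boundary. CD15 is only a cross-check, as its separation can be poor in these patients. Both subset percentages belong in the sample table.

A modest monocytic fraction matters because monocytes generally give more RNA than mature neutrophils. At cell fraction f and relative yield r, they contribute fr/(fr + 1 − f) of the RNA. If f were 0.15 and r were 3, that would be about a third. She should plot VCAN and CSF1R against measured f and repeat the kidney injury comparison with f as a covariate.

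If the conclusions must concern granulocytes alone, she needs to sort CD66b-high CD14⁻ cells, or start with CD14 depletion and reassess the eluate. Those samples should be analyzed separately from the earlier ones. Otherwise, the description should read "CD66b⁺ cells enriched from PBMCs," followed by the two percentages. Existing lysates cannot be stained, so she should state that they may contain both lineages. An unqualified MDSC label also requires demonstrated T-cell suppression, and testing the whole eluate would leave the active subset unknown.

The evidence behind this concern is narrow and does not predict how mixed her samples are. The added staining will answer that for new patients, while imaging double-positive events can help rule out neutrophils stuck to monocytes.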